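A hasty reader of stained brain sections may declare nerve terminals empty of alpha-synuclein when they still contain it. Where this protein is aggregating, an antibody that binds at the edge of the aggregate core can overstate the loss, possibly because its site is buried. An antibody against a distant site provides the check.

A similar misreading affects blots of the lipid carrier ApoE. One antibody responds weakly to forms bearing sialic acid, perhaps because these sugars obstruct it, so extra sugar can pass for reduced secretion. Each method measures accessible sites, which may be far fewer than the molecules present.

The following case uses binding to detect a lipid.

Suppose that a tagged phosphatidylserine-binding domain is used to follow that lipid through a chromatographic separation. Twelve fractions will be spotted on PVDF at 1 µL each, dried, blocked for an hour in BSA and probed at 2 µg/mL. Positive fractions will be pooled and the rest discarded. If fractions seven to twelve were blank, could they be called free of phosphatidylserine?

They could not, because absence would be inferred from a single kind of site after a treatment that might conceal it. The domain serves as the antibody, and BSA may do to lipid head groups what packing or sugars are thought to do to protein sites. Whatever the mechanism, pre-blocking can make phosphatidylserine undetectable, so useful fractions could be thrown away.

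Here the remedy lies in timing, and nothing needs to be digested off. Spot the fractions beside a dilution series of authentic lipid and dry them for 30–60 minutes. Without pre-blocking, immerse the membrane in fresh 3% BSA in PBS with 0.1% Tween 20 that already contains the domain, and rock for 1.5 hours. Interpret any remaining blank against the faintest standard detected in that same bath.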